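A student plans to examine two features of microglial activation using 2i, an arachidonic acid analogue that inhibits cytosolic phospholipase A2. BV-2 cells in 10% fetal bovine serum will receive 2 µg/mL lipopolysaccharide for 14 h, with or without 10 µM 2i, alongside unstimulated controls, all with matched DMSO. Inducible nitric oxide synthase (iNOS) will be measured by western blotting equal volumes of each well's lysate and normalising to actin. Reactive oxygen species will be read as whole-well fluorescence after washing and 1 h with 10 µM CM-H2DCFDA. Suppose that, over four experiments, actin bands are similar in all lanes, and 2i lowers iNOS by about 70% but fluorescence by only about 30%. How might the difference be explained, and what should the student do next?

Whole-well fluorescence works best on a firmly attached monolayer with equal cell numbers in each well. BV-2 cells attach rather loosely, and a lipid-like inhibitor at 10 µM could kill or detach some. However, equal volumes of lysate gave similar actin bands, so similar amounts of cell material remained. Actin blots could hide a modest loss, but hardly one approaching 70%, and iNOS is normalised to actin anyway. Cell death would also lower whole-well fluorescence more readily than the normalised blot, which is opposite to the observed pattern. Toxicity is therefore an unlikely explanation.

Comparing percentage inhibition also assumes that both signals start near zero. That is nearly true of iNOS in resting microglia, but not of dye oxidation, which includes basal metabolism, autoxidation and plate background. If lipopolysaccharide raised fluorescence from 100 to 175 units, removing 70% of the increase would leave about 122, a fall of only 30% overall. This could explain the whole gap if induction is below about twofold, but only part of it if induction is strong.

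Any remaining difference is biologically reasonable. The blot measures one induced protein accumulated over 14 h, whereas the dye reports oxidation during a later hour, with contributions from NADPH oxidase, mitochondria and nitric oxide products. These need not depend equally on phospholipase A2.

The results can be taken as showing that 2i strongly suppresses iNOS induction and partly lowers the oxidant signal. The student should first subtract the unstimulated values and recalculate inhibition of the induced component of each readout. If the gap persists, a 2i concentration series measuring nitrite and fluorescence, with an NADPH oxidase inhibitor for comparison, would help identify the resistant source. Measuring arachidonic acid release, or knocking down the enzyme, would then test whether the effects run through the intended target.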